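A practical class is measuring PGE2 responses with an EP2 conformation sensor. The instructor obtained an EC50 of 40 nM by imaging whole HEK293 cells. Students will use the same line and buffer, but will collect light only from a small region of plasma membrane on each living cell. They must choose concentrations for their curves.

What would most people try first? They would centre half-log dilutions on 40 nM.

When could that fail? Permeabilizing or fragmenting cells often weakens prostanoid binding, so membrane preparations call for planning around a 10- to 30-fold higher EC50. Laboratories' findings conflict, so check against intact cells whenever you use such preparations.

Should the class adjust its range? No, because the imaged membrane belongs to an unbroken, living cell. Students should run 0.4 nM to 4 µM, confirm the plateau and fit as usual.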